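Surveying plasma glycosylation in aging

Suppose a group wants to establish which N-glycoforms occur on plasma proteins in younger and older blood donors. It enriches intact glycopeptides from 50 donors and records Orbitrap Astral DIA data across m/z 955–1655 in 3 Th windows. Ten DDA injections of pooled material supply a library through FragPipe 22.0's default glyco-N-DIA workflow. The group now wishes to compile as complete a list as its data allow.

A library search can report only what the library contains. Here, membership requires a UniMod identifier, which many glycans lack. A little under half of the identifications may therefore disappear during export. Because the loss follows identification, neither more injections nor more candidate glycans can cure it.

Its extent is measured by counting unique peptide-glycan pairs:

Retention = pairs in the exported library / pairs accepted in the DDA search.

Any composition with zero retention should be checked against the builder's UniMod table, and quantities from an incomplete library reported as a subset.

Discovery should bypass the export. Submit the DIA spectra to Byonic with precursor mass and charge determined from MS1, allowing two precursors per scan and errors of 10 ppm for precursors and 20 ppm for fragments. Filter each run at a 1% false discovery rate. This may roughly double the matches. DIA-Umpire offers about a quarter of the direct yield, while MSFragger treating the scans as DDA barely works.

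These estimates have narrow support, so verify them locally and inspect Y ions before trusting individual glycans.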